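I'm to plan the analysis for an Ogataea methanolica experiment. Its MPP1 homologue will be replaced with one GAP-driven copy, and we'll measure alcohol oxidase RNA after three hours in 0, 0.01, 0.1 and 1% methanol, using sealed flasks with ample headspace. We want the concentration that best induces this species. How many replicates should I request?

Evaporation would be the obvious concern, but the flasks are sealed. What bothers me is measuring a dose response after disconnecting one of its regulators from the dose. If the regulator's abundance carries part of the signal, constitutive expression can both lower the response and change its shape.

Here Mpp1 supply would no longer track methanol normally. More replicates might just give me a precise optimum that isn't the species' own.

I know that one GAP-driven copy cannot substitute properly in two related yeasts: targets are underexpressed, Komagataella phaffii grows slowly on methanol, and Candida boidinii doesn't grow. A second copy rescues K. phaffii growth without repairing its concentration response. I can only suspect this in O. methanolica, so I'll request a pilot comparing one to three verified copies with a native-promoter complement, covering induced transcripts, growth and formaldehyde clearance. The optimum itself must come from the native-promoter strain, and I'll use its pilot variance to set the replicate number.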